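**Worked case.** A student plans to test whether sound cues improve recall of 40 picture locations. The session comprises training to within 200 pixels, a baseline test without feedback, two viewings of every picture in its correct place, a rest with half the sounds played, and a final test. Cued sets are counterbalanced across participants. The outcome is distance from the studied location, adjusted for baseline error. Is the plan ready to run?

Some pictures may be more memorable than others, but counterbalancing keeps that from favouring either condition.

A subtler concern is that loose learning is being judged against an exact standard. Learners retain their own inexact answers, and cues probably stabilize those, an effect that distance from the truth can conceal. Scoring against baseline placements addresses this, provided that those placements still represent the memory when the cues arrive.

In this schedule, the correct locations are shown twice between baseline and cueing. Participants can revise their memories, so movement away from a baseline placement may be successful learning. The studied location is therefore the appropriate reference. The student should run the plan as written, comparing baseline-adjusted error between cued and uncued pictures within participants.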